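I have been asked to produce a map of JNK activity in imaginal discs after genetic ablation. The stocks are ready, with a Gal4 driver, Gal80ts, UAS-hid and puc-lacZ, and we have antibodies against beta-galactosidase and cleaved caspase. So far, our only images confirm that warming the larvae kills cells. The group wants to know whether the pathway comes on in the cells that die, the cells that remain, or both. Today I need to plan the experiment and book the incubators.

Each image will be a snapshot of two signals that develop at different speeds. Hid activates caspases, the transcriptional reporter follows hours later, and cells deep into apoptosis then lose it, probably as a consequence of dying. My incubator booking will therefore help decide which cells look positive.

An overnight induction would be convenient, but 16 h plus recovery would leave dying cells dim and tempt me to answer "survivors only." Dissecting straight after a short pulse would tempt me to answer "neither." I need the interval between those stages, even if fewer cells die.

I will keep the larvae at 18 °C, move them to 30 °C at 7 a.m., return them to 18 °C at 1 p.m., and dissect at 7 p.m. Six hours of induction and six of recovery should reveal puc-lacZ in both populations. I will also fix a group at 1 p.m. to see what recovery adds, and put larvae without hid through the same shifts to establish the baseline.

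Then I will let the staining guide me. Active caspase with baseline reporter means I lengthen recovery first. Heavy death with reporter only in survivors means I cut the pulse before believing that dying cells lack JNK activity. Since this schedule suits ptc-Gal4 in wing discs, any other driver, tissue or reporter gets a recovery series at 0, 6, 12 and 24 h.

I also need UAS-GFP, which will still mark the driver domain after recovery. I will score GFP and caspase separately, because a GFP-positive survivor could be reacting to its own Hid without any signal from its neighbors.

The support for these hours is qualitative, and I cannot say whether pulse length, cooling or elapsed time matters most. I would recheck the timing for phospho-JNK, and I would expect cells protected by p35 to keep their reporter.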